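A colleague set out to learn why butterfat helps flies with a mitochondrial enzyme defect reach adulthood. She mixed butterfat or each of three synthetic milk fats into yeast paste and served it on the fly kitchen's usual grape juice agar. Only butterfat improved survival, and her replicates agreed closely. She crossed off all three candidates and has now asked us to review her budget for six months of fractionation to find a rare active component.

The budget depends on those three negatives, and they are not yet secure. Juice agar commonly contains nipagin, an antifungal that can injure mitochondria. In an already compromised larva, nipagin plus a slightly toxic synthetic fat might wipe out a real benefit while butterfat still rescues. Her positive control and close replicates would look just the same, and she could spend months searching for something she already owns.

She should first obtain the recipes for everything the larvae contact, particularly the agar under the paste, and flag additives that stress mitochondria.

Assuming nipagin is there, the decisive job is to pour fresh agar with and without it. Each version gets plain paste, butterfat paste and each of the three synthetic pastes, prepared exactly as before. Mutants and healthy flies go on all ten diets, since even a modest drop in healthy survival would point to an adverse effect. She needs at least five independent plates of 25 first-instar larvae per condition, and more if variation is large. She should also record microbial growth.

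For each fat, she should calculate its survival advantage over plain paste on the same agar. The advantage without nipagin minus the advantage with it estimates masking, and its uncertainty should come from variation among plates.

A fat that beats plain paste on nipagin-free agar is sufficient under those conditions. If it also matches butterfat, the search may be unnecessary, whereas partial rescue leaves something to explain. Equal improvement in all groups would show only that nipagin is harmful. Continued failure would call for checks of purity, dose, uptake and combinations, after which fractionation may well be justified.

Masking is known from just one mutant, and impurities or microbes might contribute to it. Still, checking takes about one fly generation, so we recommend holding the budget until then.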